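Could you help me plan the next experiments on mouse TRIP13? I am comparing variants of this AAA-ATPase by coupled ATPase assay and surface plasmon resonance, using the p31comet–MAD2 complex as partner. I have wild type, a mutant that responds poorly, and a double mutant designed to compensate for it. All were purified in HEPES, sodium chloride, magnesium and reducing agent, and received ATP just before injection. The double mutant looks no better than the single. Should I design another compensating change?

Before designing anything, purify all three proteins both with and without ADP. Divide each harvest ahead of lysis, and give one portion 1 mM ADP in the lysis, wash, elution and size-exclusion buffers. The other gets identical buffers, magnesium included, without nucleotide.

Your present result describes only proteins that went through purification with no nucleotide supplied. That history can affect each variant differently, masking real compensation or exaggerating the original defect. Adding ATP shortly before injection is no assurance of recovery. Keep both arms, because ADP can also worsen a protein's yield or binding signal.

Then work through the following steps.

1. Use Bradford measurements for concentration, as ADP distorts ultraviolet estimates, and tabulate all six yields. An increase with ADP is a clue, but abundant proteins can change behaviour too.
2. Work out how much free ADP reaches each assay by dividing the buffer concentration by the dilution factor. Diluting fiftyfold leaves 20 µM, so supplement the other samples to match.
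3. Determine specific activity with no partner and with a saturating amount. Show both numbers beside the fold stimulation, which can fall merely because basal turnover rises.
4. Inject both preparations with the same ATP concentration in the sample and the running buffer. Inspect the dissociation phase, since poor stimulation can accompany failure to let go.
5. Repeat with independent purifications, comparing single mutant, double mutant and wild type within each arm.

If the double mutant fails to improve in both arms, redesign is better justified. If it improves in one, report compensation under that condition alongside the negative result. Check the variants in cells if you can, and examine folding, oligomeric state and retained nucleotide before explaining any discrepancy.

Treat the first round as a pilot. This advice rests on one enzyme at one ADP concentration, and it does not tell us which preparation is closer to TRIP13 in a cell.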